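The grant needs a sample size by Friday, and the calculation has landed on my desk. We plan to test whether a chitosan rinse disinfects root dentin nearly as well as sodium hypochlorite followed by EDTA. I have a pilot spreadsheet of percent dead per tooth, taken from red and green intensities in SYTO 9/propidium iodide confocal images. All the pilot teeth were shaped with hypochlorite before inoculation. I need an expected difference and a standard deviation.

A quick calculation could size our study around a difference in dentin staining. Hypochlorite, more so with EDTA, can leave bacteria-free dentin glowing red, brightest at the canal and dimmer outward. The spreadsheet would call all that dead bacteria. Both arms were exposed during shaping and the comparator was exposed again, so I cannot assume the error cancels. The standard deviation is suspect too.

There is no established factor to subtract, and only one group has described the effect, so I need a small new pilot to see it for myself. Preparation will use saline, minimal sonically activated 17% EDTA and an ultrapure water rinse. Besides untreated controls with and without bacteria, each arm gets uninfected teeth that receive its whole treatment. Microscope settings, depths and root levels must match.

I will zoom in and score cells inside tubules, ignoring halos and matrix, then verify that the uninfected teeth show virtually no killing. If so, the new tooth-level difference and spread go into the calculation. If not, culture becomes our endpoint. Friday's number will be marked provisional.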